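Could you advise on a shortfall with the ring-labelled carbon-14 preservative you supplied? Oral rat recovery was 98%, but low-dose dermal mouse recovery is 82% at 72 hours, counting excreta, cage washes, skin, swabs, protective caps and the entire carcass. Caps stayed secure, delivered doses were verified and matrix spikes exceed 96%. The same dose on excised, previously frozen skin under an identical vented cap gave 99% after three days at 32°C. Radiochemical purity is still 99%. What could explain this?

My best bet is that the missing label was exhaled as carbon dioxide or a volatile metabolite, since air is the one route you haven't collected. Your excised skin result argues strongly against evaporation of the parent, but frozen skin cannot reproduce a living animal's metabolism. Some rings do get opened, and the rat balance doesn't exclude that with a different species, route and dose.

I'd consider these causes, in order:

1. Label is leaving in the breath. Repeat the dose in three or four mice in sealed glass metabolism cages, drawing about 300 to 500 mL of air per minute through each. Pass the outflow through charcoal for organic volatiles, then two traps of 1 M sodium hydroxide in series. Change traps at about 6, 12, 24, 48 and 72 hours. Activity in the alkali that precipitates with barium chloride indicates carbon dioxide.

2. Volatile metabolites are escaping from excreta or during processing. Spikes of parent compound would not reveal this. Collect excreta over dry ice, avoid drying faeces, and digest in closed vials. Counting retained urine before and after drying is a quick check for volatile label.

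3. Carcass residues are being undercounted. Spikes don't test whether subsamples are representative or bound label is released. Rehomogenise any retained material and compare combustion with solubilisation on about five aliquots each. Wide scatter points to sampling, while higher combustion results point to incomplete digestion.

Check the retained samples first, since that needs no animals, then run the trapping pilot. Before dosing, test the system by acidifying a known amount of labelled bicarbonate inside an empty cage, aiming for at least 95% capture. Use a cocktail that tolerates alkali and leave the vials in the dark overnight, because chemiluminescence can mimic your missing counts.

If the traps close the gap, count exhaled metabolites as absorbed dose, which could raise your absorption figure considerably. If they don't, run balances at 6 and 24 hours to locate when the loss occurs, and solvent-rinse the cages.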